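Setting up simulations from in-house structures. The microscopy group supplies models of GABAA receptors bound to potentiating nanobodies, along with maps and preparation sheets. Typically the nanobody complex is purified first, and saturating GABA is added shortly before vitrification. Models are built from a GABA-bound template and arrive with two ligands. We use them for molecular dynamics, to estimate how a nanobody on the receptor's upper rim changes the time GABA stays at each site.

1. Read the mixing order before building the system. A potentiator added first may shut an empty pocket, so you could end up timing the escape of a ligand the sample never held.

2. Trace each contacted subunit to the pocket its loop C covers, and flag that site. Include small, remote contacts, which can apparently close a lid by tilting the subunit.

3. Inspect a map refined without symmetry. Contour for strong GABA at the uncontacted site, then view the flagged site at the same level, requiring equally resolved side chains. Remove unsupported template ligands.

4. Assess tilt and closure separately against agonist-bound and antagonist-bound references, because a closed lid does not establish occupancy.

5. Request a GABA-first structure for doubly occupied runs. Recovered density supports kinetic exclusion, while continued absence suggests competition, negative cooperativity or poor resolution. This check matters because the mechanism is only tentatively supported and blank sites may be weakly occupied.

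6. Compare predictions with binding and washout data, and label any manually filled site as hypothetical, since its residence time rests on that assumption.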